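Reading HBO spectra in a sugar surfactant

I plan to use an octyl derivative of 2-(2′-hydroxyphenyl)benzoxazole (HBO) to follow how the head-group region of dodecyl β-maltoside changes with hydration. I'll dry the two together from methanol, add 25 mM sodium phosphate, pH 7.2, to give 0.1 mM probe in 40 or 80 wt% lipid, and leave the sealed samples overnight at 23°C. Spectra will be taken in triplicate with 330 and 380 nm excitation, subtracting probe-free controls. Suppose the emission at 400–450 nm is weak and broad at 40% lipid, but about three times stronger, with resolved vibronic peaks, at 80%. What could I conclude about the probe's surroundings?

You could conclude that the probe sits in a more rigid, more uniform environment at 80% lipid, consistent with tightly packed, less hydrated maltoside head groups.

At 40% lipid, there are roughly 40 water molecules per surfactant. Mobile water and varied hydrogen bonding blur the vibronic structure, while freedom to twist lets the excited probe lose energy without emitting. At 80%, there are only about seven waters per surfactant, mostly associated with the sugars. Restricted motion reduces nonradiative decay, and reduced solvent relaxation allows the peaks to be resolved. Doubling the lipid fraction could also increase impurity fluorescence and scattered light, but your probe-free controls subtract that background at each composition.

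Emission at 400–450 nm, particularly if favoured by 380 nm excitation, is most consistent with the HBO anion, since the enol emits at shorter wavelengths and the keto tautomer nearer 480–500 nm. That would place the emitting probe among the polar head groups. The threefold gain can reflect both its abundance and its quantum yield, so treat it as a qualitative sign of tighter confinement.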